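A toxicologist would naturally expect blood markers of heart damage to be highest when a dosed mouse looks sickest. Yet they can rise and return to normal before illness appears, probably because leakage from the heart subsides while the blood keeps clearing them.

A stem cell biologist might likewise wait for a dish to fill before collecting blood progenitors. In dog stem cell cultures, these can appear around day six and be gone by day nine, although other cells keep accumulating. Why they come so early is unknown. In both cases, the obvious sampling time falls after the event.

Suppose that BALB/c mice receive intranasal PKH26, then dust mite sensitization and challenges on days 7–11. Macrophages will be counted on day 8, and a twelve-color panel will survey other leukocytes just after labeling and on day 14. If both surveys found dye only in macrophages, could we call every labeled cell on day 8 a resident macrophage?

The surveys flank a provoked response, so whatever arises and resolves between them goes unrecorded.

| Case | Passing event | Misleading sample |
|---|---|---|
| Heart | Marker release | Blood during illness |
| Culture | Progenitor emergence | A crowded dish |
| Lung | Dye in other cells | Day 14 |

The inference would be unsafe. Dendritic cells can become temporarily labeled during challenge, possibly through engulfment, and any entering the macrophage gate would inflate the resident share. Monocytes and granulocytes stay negative and give no warning.

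Run the full panel on allergen-exposed mice on day 8, and preferably day 11 or 12, beside labeled saline and undyed exposed controls. Separate dendritic cells from macrophages by CD64 and MerTK before viewing PKH26. If they carry dye, repeat the analysis with tighter exclusion. Keep labeled interstitial macrophages in the analysis and compare them with their own baseline, since intranasal dye labels that gate too.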